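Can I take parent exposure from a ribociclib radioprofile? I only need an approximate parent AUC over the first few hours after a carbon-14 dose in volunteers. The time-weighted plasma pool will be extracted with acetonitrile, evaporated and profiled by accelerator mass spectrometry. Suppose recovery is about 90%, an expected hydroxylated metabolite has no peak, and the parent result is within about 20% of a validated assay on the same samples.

The usual approach is to multiply parent's share of plasma radioactivity by the total radioactivity AUC. Its weakness is that the profile describes a processed extract, and good label recovery does not guarantee that every compound is represented.

That matters when you want a complete metabolite list or individual metabolite amounts. An unstable hydroxylated ribociclib metabolite can be missing at 90% recovery despite being detectable in fresh plasma, most plausibly through loss in the workup. For those purposes, you would compare short and full preparations and try LC-MS on fresh aliquots.

You need only approximate early parent exposure, however, and in your scenario a validated assay agrees to within about 20%. That independently checks the very quantity you want. Whether the metabolite converted, stayed unrecovered or was overlooked, the agreement stands.

Take parent's fraction of the profile, account for recovery as you normally do, and multiply by the total radioactivity AUC for the pooled interval. Report that as approximate parent exposure, cite the assay agreement, and go ahead without extra metabolite work.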